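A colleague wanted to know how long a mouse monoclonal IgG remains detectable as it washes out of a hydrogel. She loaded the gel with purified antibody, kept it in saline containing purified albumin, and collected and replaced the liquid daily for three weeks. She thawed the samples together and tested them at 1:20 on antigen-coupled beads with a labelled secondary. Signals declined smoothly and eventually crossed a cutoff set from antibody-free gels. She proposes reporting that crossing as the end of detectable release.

Accept her analysis and report the last day above the cutoff. Fading bead signals deserve suspicion in unheated serum, where active complement can push weak positives below the threshold. Such serum calls for 30 minutes at 56°C and identically heated negatives, with an unheated comparison to check the benefit, which is inconsistent across labs. Her samples contain only purified antibody, albumin and saline, so there is no complement to inactivate. Her antibody-free gels are the right negatives, and later samples can be described as not detected under these conditions.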